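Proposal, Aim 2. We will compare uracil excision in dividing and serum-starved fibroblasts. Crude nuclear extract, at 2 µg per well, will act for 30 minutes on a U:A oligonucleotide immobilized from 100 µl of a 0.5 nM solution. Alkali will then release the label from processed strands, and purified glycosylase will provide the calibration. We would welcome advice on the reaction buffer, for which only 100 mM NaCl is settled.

Review. Your calibrator contains one protein, while your samples contain much of a nucleus. Whatever accompanies an analyte can obstruct the reaction used to detect it, and a clean control gives no warning. Sequencing laboratories meet this with USER II, an enzyme mix that cuts free adapters well in buffer but barely opens them in a finished ligation, probably because something left over inhibits it.

Here the likely obstruction is the extract's DNA-binding proteins, which have almost nothing to settle on except your scarce substrate. They probably cover it, so both cultures could appear deficient in repair beside excellent standards.

In this assay, unless other DNA is supplied, excision is weak and declines above roughly 0.5 µg of extract per well. Your salt will not prevent that. Please specify 1 µg/ml herring sperm DNA as a competitor in every sample and standard from the outset. It restores activity proportional to extract without inhibiting purified enzyme. Add a dilution series for each culture to confirm that 2 µg lies in the proportional range, and include lesion-free wells, which should stay intact.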